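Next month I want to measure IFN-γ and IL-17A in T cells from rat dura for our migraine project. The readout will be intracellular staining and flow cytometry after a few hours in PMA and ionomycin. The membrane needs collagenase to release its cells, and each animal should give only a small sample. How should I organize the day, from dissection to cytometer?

My habit would be to make a suspension and stimulate that. In mouse dura, though, immune cell viability is substantially better when the tissue is stimulated intact and digested afterwards. The order is the likely reason, but that isn't settled, and in rats I should treat it as a risk to check. With so few cells, I can't choose by habit.

I'll take a few matched duras through both orders on one day, with the same reagents and unstimulated controls for each. For the intact arm, I'll start from the mouse timings: 4 hours at 37°C with stimulants and secretion blocker, then 30 minutes in collagenase D and DNase I. I must recover any cells left in the stimulation medium and add them to the digest before staining.

The live percentage could rise just because dead cells disappear during processing, so I need counting beads to get live CD4+ cells per dura. If intact stimulation gives more of them, with cytokine staining at least as strong, I'll adopt it. In a tie I'll take the more convenient order, and if the suspension wins I'll digest first.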